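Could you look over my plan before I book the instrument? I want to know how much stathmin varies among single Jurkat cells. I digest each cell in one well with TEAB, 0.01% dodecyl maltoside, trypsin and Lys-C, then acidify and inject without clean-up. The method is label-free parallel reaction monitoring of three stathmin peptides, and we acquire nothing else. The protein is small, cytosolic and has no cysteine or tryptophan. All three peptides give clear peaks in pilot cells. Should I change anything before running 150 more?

You can keep your preparation. A mix like yours falls short when the measurement needs cysteine-containing peptides, as in whole-proteome profiling, because they can remain in disulfides or oxidize. For that work I would include about 1 mM DTT, skip alkylation, acidify promptly and search with unmodified cysteine. I would also check it against wells without DTT, as laboratories have had mixed success.

Your only target has no cysteine, however, so there are no such peptides to recover. Go ahead as follows:

1. Make your current mix fresh, and keep digestion time and temperature the same for every well.
2. Acidify as before, keep the plate cold and randomize the injection order.
3. Include cell-free wells to reveal background and carryover, and inject a diluted pooled digest periodically to measure technical variation and drift.
4. Confirm with a dilution series that single-cell signals lie within the linear range.
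5. Integrate the same fragment ions throughout, check that the three peptides agree, and compare the spread among cells with that of the pooled injections.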